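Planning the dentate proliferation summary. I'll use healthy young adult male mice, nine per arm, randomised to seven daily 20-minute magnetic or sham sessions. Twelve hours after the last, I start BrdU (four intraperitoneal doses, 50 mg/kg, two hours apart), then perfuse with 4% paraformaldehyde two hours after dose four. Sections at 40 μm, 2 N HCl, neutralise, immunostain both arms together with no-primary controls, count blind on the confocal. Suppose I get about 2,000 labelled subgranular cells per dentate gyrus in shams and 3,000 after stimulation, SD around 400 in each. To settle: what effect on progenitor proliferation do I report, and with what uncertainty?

Your estimate depends on whether BrdU-positive cells really represent dividing progenitors. BrdU can also enter cells repairing DNA or re-entering the cycle before dying, but that would have to add about 1,000 cells per dentate to explain your difference. Repair incorporates far less label than replication, and there is little reason to expect injury on that scale in healthy mice, so I would dismiss it.

Differential survival could also distort the count, but only eight hours separate the first dose from perfusion. Some labelled cells will divide once, yet there is too little time for survival or migration to contribute much. The count mainly reflects cells in S phase during that window.

The difference is 1,000 cells, with a standard error of 400 × √(2/9), or about 190. With 16 degrees of freedom, the 95% margin is about 400.

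Report that stimulation increased progenitor proliferation, measured as BrdU-labelled subgranular cells, by about 50%: 1,000 extra cells per dentate gyrus (95% CI 600 to 1,400; p < 0.001). The ratio is 1.5 (95% CI roughly 1.27 to 1.78). This describes proliferation 12 to 20 hours after the last session, and leaves open how many of those cells become neurons.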